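Three sugars disappear from an assay, so the enzyme must accept all three. That hasty reading can be wrong when the sugars were made with an interconverting enzyme that was then filtered out. Traces probably pass the filter and keep turning the other two into the only true substrate.

An uninduced bacterial culture can mislead too. A tetracycline-responsive switch that closes properly in E. coli can stand nearly wide open in Pseudomonas putida, possibly through a shortage of repressor. The mechanisms differ, but each experiment leans on a zero that nobody has verified.

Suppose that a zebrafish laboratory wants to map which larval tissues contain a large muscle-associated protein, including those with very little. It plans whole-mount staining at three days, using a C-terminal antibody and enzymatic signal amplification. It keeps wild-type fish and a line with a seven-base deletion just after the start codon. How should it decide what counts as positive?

The mutant is the tempting zero, but its edit may be as porous as the filter, and amplification would enlarge whatever got through. A threshold based on it could sit too high and drop weak tissues from the map.

In mice, an early frameshift can leave up to roughly 10% of normal protein, probably by downstream initiation, despite many out-of-frame ATGs and no peptides in discovery mass spectrometry. In fish this is a suspicion to test. Make an independent whole-gene deletion, check the locus, and confirm that the transcript is absent. Stain all three genotypes together and set the threshold from the deletion. Any reproducible excess in the frameshift larvae would indicate surviving protein.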